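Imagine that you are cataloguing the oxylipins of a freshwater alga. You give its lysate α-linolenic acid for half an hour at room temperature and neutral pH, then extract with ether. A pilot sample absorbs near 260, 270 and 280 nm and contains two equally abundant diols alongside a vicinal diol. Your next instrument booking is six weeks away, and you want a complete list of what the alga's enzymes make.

The telling detail is that triene spectrum together with those three diols. It suggests water opening an allylic epoxide. You may remember that leukotriene A4 lasts only seconds in buffer, but its relatives can live much longer. Some of the 15,16-epoxytriene from our substrate apparently survives both the half hour and the ether. Leave it in methanol, and you slowly make a 1:1 pair of 9-methoxy-16-hydroxy compounds. Your catalogue loses a real product and gains two false ones.

So, first, work as though the epoxide were still there. Minimize acid, remove water and evaporate without heat.

Second, and most important, choose the storage solvent deliberately. Whatever you cannot analyze promptly goes into about 1 mL of dry acetonitrile at −80°C, under argon, in amber glass with a PTFE-lined cap. Put a separate portion in methanol for comparison.

Third, reduce and esterify with only brief methanol contact, and avoid acidic aqueous eluents.

Fourth, separate on silica. Use 0.7% isopropanol in hexane at 210 nm, followed by 5% at 270 nm. The 13-hydroxide comes first, then any epoxy alcohol, the methoxy pair, the 15,16-diol and the 9,16-diols.

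Fifth, examine the collected peaks as trimethylsilyl ethers by GC/MS, before and after hydrogenation. Before it, the calculated masses are 410 for adducts and 468 for diols. After it, the predicted C9 fragments are m/z 201 for adducts and 259 for 9,16-diols.

Finally, compare your vials. A methoxy pair that accumulates in methanol and is missing from acetonitrile points to surviving epoxide. The 9,16-diols alone cannot prove an epoxide, since double dioxygenation followed by reduction also gives them.

This picture rests on products from one enzyme system. The half-life is unknown and aprotic storage is untested, so compare your stored material with a fresh extract.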